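To find out whether stretch makes muscle build protein, physiologists mount a mouse muscle in a bath and pull on it. In buffer with glucose and amino acids, growth signalling rises, yet synthesis can stay flat. In complete medium both rise, possibly thanks to richer nutrition, although nobody knows which ingredient counts.

Now think of worms given auxin to eliminate a chosen protein. Strong doses prepared in ethanol leave thinner lawns of the bacteria they eat, by an unresolved mechanism. A slow-growing worm might simply be hungry. In either experiment, you risk reporting on the food while believing that you are reporting on the treatment.

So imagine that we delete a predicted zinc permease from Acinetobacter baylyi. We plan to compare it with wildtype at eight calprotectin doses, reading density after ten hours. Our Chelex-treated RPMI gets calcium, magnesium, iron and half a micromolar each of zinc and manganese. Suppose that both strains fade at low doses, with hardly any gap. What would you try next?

Notice that we are stressing cells already on short rations. Any necessity that gives out can stop them, however good the system under study. Our lean RPMI is the muscle's bath, and calprotectin, like auxin, interferes with the food more broadly than we meant. It seizes manganese as well as zinc. Wildtype cannot fix that with a zinc permease, so its advantage shrinks, and we might call the gene irrelevant.

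You can't just switch to complete medium, as the physiologist does, because zinc must stay scarce. Instead, repeat the entire dose series with 25 µM manganese and no added zinc. That exceeds the roughly 17 µM bound by 400 µg/mL calprotectin. Other groups get varying results, so test the explanation with parallel wells containing neither metal, 25 µM zinc, and both. You are looking for a gap that opens with manganese alone and closes with zinc.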